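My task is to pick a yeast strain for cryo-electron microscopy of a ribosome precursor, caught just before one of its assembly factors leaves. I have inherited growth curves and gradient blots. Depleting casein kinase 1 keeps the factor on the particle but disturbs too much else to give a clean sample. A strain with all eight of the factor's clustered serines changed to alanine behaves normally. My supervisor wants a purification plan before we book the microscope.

The usual move would be to cross off this cluster and try another kinase substrate, but that assumes eight substitutions must block release at least as well as a few. If the cluster also helps anchor the factor, the extra alanines could let it leave unphosphorylated. I might be discarding the very region that would give me my trapped particle.

Before booking anything, I will mutate only the conserved serines that recur at every third position. In the same batch I will make overlapping pairs from that core, the core plus one neighbour, and a glutamate version of the core. All will go on gradients beside wild type and the existing strain.

I will purify from whichever alanine mutant retains the most factor, provided later RNA processing stalls too. Relief by glutamates would support that choice, though mimics can fail.

I cannot promise success, since this reversal is known to me from a single factor and weak anchoring was never measured directly. A useful check is to deplete the kinase in the eight-alanine strain. Continued release would point to a bypass.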